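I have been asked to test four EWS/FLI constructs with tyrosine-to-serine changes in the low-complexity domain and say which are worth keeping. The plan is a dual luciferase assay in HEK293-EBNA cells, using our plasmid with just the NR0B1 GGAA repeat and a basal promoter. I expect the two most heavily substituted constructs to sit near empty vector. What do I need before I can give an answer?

A flat reading would not let me call those two dead. The alanine mutant DAF is nearly silent on the repeat yet reaches wild-type levels on the native NR0B1 promoter, and my serine mutants might do likewise. I need that promoter beside the repeat for all four, with wild type, empty vector and an EWS-domain deletion at comparable expression. I must not call a full native signal normal function, because DAF only partly works in A673 cells. I will score both reporters separately and keep anything active on either.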